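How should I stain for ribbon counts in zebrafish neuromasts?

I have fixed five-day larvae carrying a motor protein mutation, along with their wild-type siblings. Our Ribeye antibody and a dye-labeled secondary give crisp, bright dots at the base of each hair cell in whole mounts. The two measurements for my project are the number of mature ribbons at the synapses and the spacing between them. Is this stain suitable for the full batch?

Best answer: Yes, keep it. Dye-labeled secondaries fall short when your question depends on a sparse pool, such as protein crossing the cell body, that stays invisible even in wild type. You would then need tyramide amplification to see a loss. Both of your measurements concern bright synaptic dots that you already resolve, and tyramide deposits could blur neighbors together.

Process mutants and siblings side by side, include a no-primary control, and take identical confocal stacks through whole cells. Count the ribbons, measure their spacing, and keep your conclusions to those structures.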